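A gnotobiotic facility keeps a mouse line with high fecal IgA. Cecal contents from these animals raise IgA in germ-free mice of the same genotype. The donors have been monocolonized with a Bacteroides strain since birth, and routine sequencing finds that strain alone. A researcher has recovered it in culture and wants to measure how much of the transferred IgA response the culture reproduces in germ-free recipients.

IgA after transfer reflects the host's baseline plus the effects of the delivered organisms and their interactions. With a complex donor community, purifying an isolate can remove essential partners, which favors testing it in antibiotic-treated donor-colony mice. These donors carry one strain, so there are no bacterial partners to lose and the interaction term is zero.

Germ-free recipients are therefore appropriate. Give them culture, cecal contents or saline, verify colonization, and measure IgA at the same interval. Subtracting the baseline gives the fraction reproduced as (culture − saline) / (contents − saline).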